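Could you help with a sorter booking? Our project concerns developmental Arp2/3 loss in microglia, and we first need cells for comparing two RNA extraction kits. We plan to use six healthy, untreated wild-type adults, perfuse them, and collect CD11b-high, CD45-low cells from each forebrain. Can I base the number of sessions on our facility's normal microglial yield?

A yield estimate holds only while the cells display the marker that you collect them by. If their condition suppresses it, they pass uncollected, much as zebrafish livers overproducing UHRF1 vanish from a standard stain, probably through losing specialised functions.

That matters after developmental Arp2/3 loss, when reactive-looking microglia can remain CD45-low while some lose so much CD11b that it no longer identifies them reliably. But it takes altered cells, and your kit comparison uses only healthy wild-type animals. Their microglia are the very cells that the conventional gate describes.

So book from the facility's normal yield, and sort CD11b-high, CD45-low cells as planned. Divide each mouse's cells equally between the kits, which gives you six paired comparisons.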